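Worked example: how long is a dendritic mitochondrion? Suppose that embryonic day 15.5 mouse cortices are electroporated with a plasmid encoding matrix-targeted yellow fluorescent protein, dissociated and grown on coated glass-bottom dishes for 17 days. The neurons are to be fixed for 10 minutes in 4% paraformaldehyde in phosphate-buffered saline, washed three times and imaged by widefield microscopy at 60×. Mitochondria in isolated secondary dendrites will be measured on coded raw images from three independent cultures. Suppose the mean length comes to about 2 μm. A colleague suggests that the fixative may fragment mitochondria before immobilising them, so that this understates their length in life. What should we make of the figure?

Let's set two clocks side by side. Formaldehyde crosses a monolayer within seconds, but cross-links slowly, over minutes or longer. Meanwhile, 4% is about 1.3 M, against roughly 0.3 osmolar medium. It permeates cells, so the osmotic shock is transient, but it also disturbs respiration and ion gradients. Mitochondrial tubules can bead and divide within seconds to a minute or so, leaving time for damage before their membranes are stabilised.

How much would we need? Mature cortical dendrites commonly contain mitochondria several micrometres long. Just two breaks turn a 6 μm tubule into three 2 μm pieces, and beading of the matrix label can mimic breaks. Coding and independent cultures cannot reveal a change that every dish undergoes.

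Could the optics explain it? Our resolution is roughly 0.3 μm, and blur tends to merge neighbours, which would lengthen the measurements.

So our colleague is probably right. We should treat 2 μm as the length after fixation and a likely underestimate of living length, possibly by twofold or more. To size the loss, we image the same dendrites live at 37 °C and after fixation, comparing this recipe with warm 2% paraformaldehyde plus about 0.075% glutaraldehyde, which cross-links much faster.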